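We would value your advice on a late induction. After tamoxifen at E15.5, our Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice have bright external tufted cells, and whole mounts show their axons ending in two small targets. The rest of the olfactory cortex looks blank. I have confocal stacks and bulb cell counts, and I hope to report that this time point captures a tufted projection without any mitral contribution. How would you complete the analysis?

A blank target excludes a cell type only if the reporter could have displayed its axons. Yours favors external tufted cells and barely reveals main bulb mitral axons, so the cortex could look blank with or without mitral tagging. The same weakness makes mixed early inductions look accessory-specific.

Start by giving this line tamoxifen at E12.5, the mitral peak. Failure to see mitral axons there disqualifies it for ruling them out. Test ROSA26-TRE-mGFP alongside it, then use that reporter at E15.5 with your original drivers and dose.

Check recombination separately with Tau-mGFP-nLacZ. For each subtype, compare cells per layer length and share of all labeled cells. Expect fewer countable tufted cells with membrane GFP, probably because fibers mask them. Follow any additional axons to their source, and look for labeled neurons within the targets.

Your two-target pattern is likely to hold, as it also appears with membrane GFP. Agreement from a reporter that can show mitral axons is what would justify calling the projection restricted in your mice.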